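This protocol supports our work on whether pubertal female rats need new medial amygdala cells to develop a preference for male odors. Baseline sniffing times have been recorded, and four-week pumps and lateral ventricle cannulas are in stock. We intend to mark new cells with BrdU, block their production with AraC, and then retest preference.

1. Give both groups daily intraperitoneal BrdU, because ventricular infusion mainly labels periventricular cells and appears to miss the medial amygdala.
2. Pilot AraC against vehicle first, because it may miss the amygdala too. The evidence is qualitative, so measure 1 − (mean AraC count ÷ mean vehicle count) there and in a periventricular nucleus.
3. Test preference only after confirming amygdala knockdown, since unchanged behavior is otherwise uninformative. If only periventricular counts drop, validate local infusion or change targets. If neither drops, check delivery and dose.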